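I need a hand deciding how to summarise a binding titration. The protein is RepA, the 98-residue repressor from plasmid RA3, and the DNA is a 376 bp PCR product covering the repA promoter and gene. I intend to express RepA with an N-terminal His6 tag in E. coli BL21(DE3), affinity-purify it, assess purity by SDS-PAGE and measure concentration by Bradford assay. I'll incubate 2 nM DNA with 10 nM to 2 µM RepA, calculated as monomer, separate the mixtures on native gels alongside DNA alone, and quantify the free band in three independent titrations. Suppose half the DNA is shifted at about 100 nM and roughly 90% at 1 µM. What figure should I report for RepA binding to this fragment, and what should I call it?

Report an apparent dissociation constant, Kd(app), of about 100 nM, expressed as His6-RepA monomer, for the 376 bp fragment. Give the fitted value with its standard deviation across the three titrations.

The main thing that could make the midpoint misleading is depletion of protein by the DNA, in which case it would reflect how much DNA you added. Here, half-saturation involves only 1 nM bound DNA. Even with two to four monomers per complex, that removes just 2–4 nM from 100 nM, so total RepA is a good approximation to free RepA.

Your two points also agree with a simple binding curve. A Kd of 100 nM predicts 50% bound at 100 nM and about 91% at 1 µM, so they give no reason to invoke strong cooperativity. Calculate the fraction bound as one minus the free-band intensity divided by that in the DNA-only lane, and fit each titration to fraction bound = [RepA]/(Kd + [RepA]). Measuring loss of the free band has the advantage of counting complexes that smear or form several shifted species.

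The word "apparent" is appropriate because this is a gel-based measure for the whole fragment, using total protein measured by Bradford assay, without assuming an oligomeric state or active fraction. Suitable wording would be: "His6-RepA bound the 376 bp fragment with an apparent Kd of approximately 100 nM (monomer concentration), as measured by electrophoretic mobility shift assay."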